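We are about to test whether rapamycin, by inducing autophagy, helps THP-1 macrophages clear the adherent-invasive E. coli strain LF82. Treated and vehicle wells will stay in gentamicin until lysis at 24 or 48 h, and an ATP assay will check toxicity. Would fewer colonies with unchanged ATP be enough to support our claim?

No. Some adherent-invasive strains escape THP-1 cells alive without lowering bulk viability, and gentamicin hides them.

While counts are falling fastest, wash both groups and incubate without antibiotic for 2 h. Plate each well's supernatant and lysate, then calculate supernatant CFU over total CFU.

Test for multiplication by plating spare supernatant, with macrophages spun out, immediately and after 2 h at 37 °C. Optical density is too insensitive. If colonies increase, try 20 min instead, provided release remains detectable.

If treated wells show high release, report both counts and leave out the clearance claim.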